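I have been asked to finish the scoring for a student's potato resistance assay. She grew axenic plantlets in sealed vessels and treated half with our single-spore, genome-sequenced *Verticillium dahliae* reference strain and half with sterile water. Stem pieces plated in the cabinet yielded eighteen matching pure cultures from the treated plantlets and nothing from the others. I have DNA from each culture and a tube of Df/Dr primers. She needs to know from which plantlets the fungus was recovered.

What does a band have to prove here? With an unknown culture from field potato, Df/Dr would give me only a presumptive name. *Gibellulopsis nigrescens* shares that host, resembles *V. dahliae* and can yield the same 490 bp product. *V. isaacii* and *V. longisporum* A1/D1 can amplify too. For such a culture I would sequence ITS, place it among trusted references and run the A1 test.

That problem requires some way for an unidentified fungus to get into the material. These plantlets were axenic and sealed in, and the only fungus they met was a strain whose identity is already settled by sequence. The blank plates from the water treatment are consistent with that. I am simply recognising a known organism on its way back out, so the ordinary PCR check is enough.

My plan is as follows.

1. I will match each DNA tube to its plate and vessel, and compare the colonies with the parent strain.
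2. I will run Df/Dr on all eighteen extracts under our standard conditions. Parent strain DNA will show that the reaction works, and a no-template tube will reveal contaminated reagents.
3. I will separate the products beside a ladder, accepting the run if the parent gives 490 bp and the blank gives nothing.
4. I will score a plantlet as positive for recovery when its culture resembles the parent and gives that band.
5. If an extract fails, I will repeat it at a dilution or extract it again before deciding, since inhibitors or poor DNA can suppress amplification.
6. I will list plantlets that yielded no culture as "not recovered" and send her the table with the gel image.

The positives can go down as *V. dahliae* without qualification. There is no need to order sequencing for this job.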